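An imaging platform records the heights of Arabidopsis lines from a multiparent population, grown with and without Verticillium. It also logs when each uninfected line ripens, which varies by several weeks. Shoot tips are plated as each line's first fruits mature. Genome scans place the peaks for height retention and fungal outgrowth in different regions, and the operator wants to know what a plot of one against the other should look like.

Predicting a shapeless cloud would miss the link through development time. Standardise relative height H, colonisation C and control days to maturity D. Write H = aD + e and C = bD + f, where a = r(H,D), b = r(C,D), and both residuals are uncorrelated with D. Multiplying and averaging gives r(H,C) = ab + cov(e,f). Separate peaks do not force ab to zero. If slow lines are more stunted and less colonised, with both coefficients around −0.55, expect about +0.3: healthier-looking lines tend to carry more fungus. Estimate a and b in this population before predicting the sign.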